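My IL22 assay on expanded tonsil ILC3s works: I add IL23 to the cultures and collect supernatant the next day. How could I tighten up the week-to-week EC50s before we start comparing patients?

I would first standardize the state of the cells when they meet IL23. If you add it straight to the expansion cultures, the response depends on whatever IL2, IL7 or IL1β remains from the last feed. IL1β in particular synergizes with IL23, so variable leftovers can move the EC50.

Harvest within a fixed expansion window and at a set time after feeding, say 48 hours. Wash twice, which also removes accumulated IL22, and rest for about four hours without cytokines. If viability suffers, include a fixed low dose of IL7, around 1 ng/ml. IL7 may also amplify stimulated IL22 while inducing little alone, so subtracting the baseline would not remove its effect. This is uncertain for IL23 in ILC3s, so pilot the curve with and without IL7, comparing IL22 per viable cell at collection. If you keep it, report your EC50s as measured with IL7.

Plate equal viable numbers, such as 10,000 to 20,000 per round-bottom well, and collect at the same time, such as 20 hours. If washing weakens the response too much, add back a constant amount of IL1β, chosen from a pilot spanning 0.01 to 1 ng/ml.

Use single-use aliquots of one IL23 lot with carrier protein, and reserve one serum lot. Run about ten threefold dilutions from 100 ng/ml, plus a zero, in triplicate, avoiding edge wells. Fit a four-parameter curve and check that both plateaus are defined and that the top supernatants fall within the ELISA's range, since a clipped top distorts the EC50.

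Next, freeze a large batch from one donor and include a vial in every run, with a fixed recovery period. Compare your current method with the washed protocol on these cells over three separate weeks. EC50s within about twofold are a reasonable target. Put an aliquot of pooled supernatant on every ELISA plate too, so you can separate detection drift from cell variation.

For the patients, freeze cells at the same expansion stage and balance the groups across runs. Analyze log EC50 relative to the reference donor, and report baseline and maximum IL22 alongside it. Check ILC3 purity and NKp44 at plating, because cultures can drift toward an ILC1-like phenotype, which could masquerade as a patient difference.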